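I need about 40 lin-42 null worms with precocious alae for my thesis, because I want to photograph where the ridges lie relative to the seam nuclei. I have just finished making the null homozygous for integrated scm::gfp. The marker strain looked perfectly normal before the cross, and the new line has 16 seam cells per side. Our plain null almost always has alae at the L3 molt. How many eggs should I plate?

The frequency of precocious alae depends on the reporter a strain carries as well as on its mutation. With scm::gfp, expect almost no lin-42 nulls to make them, so an egg number based on your plain stock could leave you with little to photograph. Neither of your checks would reveal this. Wild-type worms have no early alae to lose, and suppressed mutants keep their 16 seam cells.

I would cross in elt-5::his-24::mCherry, which seems to preserve the phenotype. That advice rests on a single null allele, so run a pilot with your plain, green and red lines together. Hatch at least 100 eggs of each onto ample food at low density. Confirm by following a few larvae that vulval invagination marks the L3 molt, then score about 20 per line by DIC as absent, partial or complete. Test each marked line against the plain one with Fisher's exact test, for both any and complete alae.

About three quarters of nulls arrest young. For the photographs, therefore, plate comfortably more than 4 × 40 / p eggs, where p is the fraction with alae in the line you will actually image.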